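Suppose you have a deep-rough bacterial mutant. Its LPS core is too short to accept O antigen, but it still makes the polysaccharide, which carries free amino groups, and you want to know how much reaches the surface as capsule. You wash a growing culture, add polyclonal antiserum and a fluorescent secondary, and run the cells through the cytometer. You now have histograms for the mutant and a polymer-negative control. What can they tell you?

They may understate the capsule badly, because loose polymer probably comes off as you handle live cells. So fix before you wash or stain. Pellet once, gently, resuspend in PBS with 0.5% formalin, and agitate overnight at room temperature. You might fear for the epitopes, but polyclonal binding can survive, and those very amino groups probably let formaldehyde cross-link the capsule in place. Fixing after staining comes too late. The evidence covers only one polymer, so compare live and fixed halves of your cultures, and make sure polymer-negative cells stay dark.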